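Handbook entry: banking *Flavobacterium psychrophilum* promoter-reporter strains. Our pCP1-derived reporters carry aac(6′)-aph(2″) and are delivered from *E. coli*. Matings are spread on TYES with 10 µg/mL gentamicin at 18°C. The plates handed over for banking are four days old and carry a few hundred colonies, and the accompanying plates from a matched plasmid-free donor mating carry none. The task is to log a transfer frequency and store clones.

The natural first move is to count the colonies and pick a few, and here that is correct. Counts become unreliable when recipients grow without the plasmid, as they can in their hundreds on tetracycline TYES after 6–7 days. These are day-four gentamicin plates with an empty control, so follow the normal routine.

1. Count the colonies today and note the control result, so that both records refer to the same incubation time.
2. Restreak several well-separated colonies on gentamicin beside the parent. This purifies the clones and shows that the fresh agar is selective.
3. Extract plasmid from the purified clones, as for any stock, to establish that they hold the intended construct.
4. Log (colonies × fraction confirmed) / (fraction plated × total viable recipients). The denominator allows for having spread only part of the mating.
5. Freeze two confirmed clones so that there is a spare.

No marker change, antibiotic titration or enlarged screen is needed, because the selection is already holding back the recipients.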